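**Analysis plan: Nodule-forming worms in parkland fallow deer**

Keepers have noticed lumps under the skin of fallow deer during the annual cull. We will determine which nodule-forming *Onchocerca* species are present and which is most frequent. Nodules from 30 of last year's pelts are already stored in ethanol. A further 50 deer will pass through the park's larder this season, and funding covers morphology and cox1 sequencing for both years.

**Primary dataset.** Species composition will be estimated only from deer examined on both pelt and untrimmed carcass, enrolled regardless of visible lumps. In red deer, *O. jakutensis* nodules follow the hide while *O. flexuosa* nodules usually remain in the back fascia, so pelts alone can hide a species and conceal mixed infections. Whether fallow deer behave likewise is uncertain.

**Observations.** At skinning, we will search each inner pelt, particularly the lower back and thighs, and its matching carcass from shoulder blades to sacrum and over the thighs. Each nodule will be assigned a surface, a body region and an identification by morphology and cox1. Inaccessible surfaces will be coded as unexamined.

**Estimates.** We will cross-tabulate species and surface to check for separation in this host, then calculate prevalences. An undetected species will receive an approximate upper 95% limit of 3/(n × s), for n deer and a stated detection probability s.

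**Stored material.** Last year's nodules will establish presence only. They will support neither a ranking of species nor a limit for *O. flexuosa*.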